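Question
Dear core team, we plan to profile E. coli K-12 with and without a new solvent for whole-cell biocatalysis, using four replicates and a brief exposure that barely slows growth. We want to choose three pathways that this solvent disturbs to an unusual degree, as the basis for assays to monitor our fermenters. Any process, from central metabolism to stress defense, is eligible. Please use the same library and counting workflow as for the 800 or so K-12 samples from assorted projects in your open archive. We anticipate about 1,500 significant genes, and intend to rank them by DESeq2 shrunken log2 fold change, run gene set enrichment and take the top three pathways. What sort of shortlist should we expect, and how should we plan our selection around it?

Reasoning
Let's think about what would rise to the top of that ranking. A growth slowdown could fill it with ribosomal and stringent response genes, but your exposure barely affects growth, so I doubt that will dominate. Noisy, weakly expressed genes could intrude, though four replicates and shrinkage largely handle them. Having 1,500 significant genes is no obstacle to ranked enrichment either.

What bothers me is the word unusual. Fold change tells us how far a gene moved from your control, without telling us whether it moves that far in almost any experiment. From general knowledge of E. coli, flagellar and chemotaxis genes, acid resistance, anaerobic respiration and sugar utilization swing widely with small changes in conditions. Solvents also commonly trigger phage shock, chaperone and efflux responses. I would expect your shortlist to come mostly from these groups, though I can't say which three. The changes would be real, but an assay built on them might respond just as readily to aeration or feed. Meanwhile, a normally steady pathway shifting twofold could be far more distinctive and rank well below them.

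We can measure that difference, because the archive holds about 800 samples processed the same way. Pooling them directly would confuse responsiveness with differences in strain, medium and project, so I would form treatment versus control contrasts within projects, without letting one large project dominate. Then we score every pathway in each contrast exactly as in yours, and ask where the solvent's effect falls in that pathway's own distribution. The archive may contain few other solvents, so this would establish unusualness among the conditions it covers.

I am fairly confident this will reorder the list, although a familiar stress pathway keeps its place if your solvent drives it exceptionally hard. Run the experiment as designed, keep the ordinary enrichment as a description of the response, and choose the three distinct pathways that most exceed their usual archive movement while changing enough to assay.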